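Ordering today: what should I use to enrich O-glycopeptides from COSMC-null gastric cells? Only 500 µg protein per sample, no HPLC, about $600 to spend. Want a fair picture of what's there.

Order agarose-bound Jacalin, galactose and a broad-specificity neuraminidase. That should roughly fit your budget if you already have trypsin and C18 tips. Expect mostly Tn, but COSMC-null cells keep the core 1 synthase gene and may make a little core 1 (Gal-GalNAc). Jacalin binds both, whereas Vicia villosa lectin (VVA) favors clustered Tn and can hide core 1.

Digest, heat-inactivate the trypsin, desialylate and desalt. Gastric cells can carry plenty of sialyl-Tn, which Jacalin otherwise misses. Rotate the peptides with about 100 µL of washed beads overnight at 4 °C in Tris-buffered saline, pH 7.4. Wash three times briefly, elute twice with 0.8 M galactose, and desalt.

Not every line necessarily retains core 1, so check by searching for Hex1HexNAc1 (365.132 Da) alongside HexNAc (203.079 Da).

Run the washes too for weakly bound, singly glycosylated peptides, and save 5% of the input for comparison. If you need to distinguish Tn from sialyl-Tn, try HILIC tips on an untreated aliquot, expecting lower coverage.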